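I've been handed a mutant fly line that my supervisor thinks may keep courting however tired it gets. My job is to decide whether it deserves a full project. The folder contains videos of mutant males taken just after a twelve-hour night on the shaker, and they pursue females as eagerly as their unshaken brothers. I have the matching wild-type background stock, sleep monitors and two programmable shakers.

Calling this line resistant would credit the mutation with something ordinary males do. With lights-on defined as ZT0, wild-type courtship largely survives shaking from ZT12 to ZT0. It falls after ZT16-ZT4 and drops severely after sixteen hours. I need a treatment that impairs the background stock before resistance means anything.

First, I'll pilot that stock, because the known pattern has a slim basis and may vary with strain, chamber and target female. I'll cross twelve and sixteen hours with endings at ZT0 and ZT4, including undisturbed males at each time. A later window also means a later test, so I won't claim to have separated those influences.

Second, assuming the pilot agrees, I'll shake both genotypes from ZT12 to ZT4 for 15 seconds of every minute, keeping rested controls for each.

Third, I must allow for a mutant that simply tolerates being knocked about. Each genotype gets another group, shaken from ZT20 to ZT4 for 30 seconds of every minute. The totals match: 16 × 15/60 and 8 × 30/60 both equal four hours. If wild-type males court much better after the short window, their deficit points to prolonged sleep loss. Shaking controls a day earlier would let mechanical stress wear off.

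Fourth, I'll start ten-minute assays about 30 minutes after the shakers stop, with roughly 24 males per group and decapitated virgin females. I'll track walking to make sure poor courters can still move.

Fifth, I'll measure sleep loss and rebound in parallel males, using the corresponding hours before treatment as baseline. The mutant might doze between shakes or build up less sleep need.

Finally, I'll compare the size of the courtship decline between genotypes. A clearly smaller decline in mutants, despite comparable sleep loss, would justify the project, with the claim restricted to that schedule.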